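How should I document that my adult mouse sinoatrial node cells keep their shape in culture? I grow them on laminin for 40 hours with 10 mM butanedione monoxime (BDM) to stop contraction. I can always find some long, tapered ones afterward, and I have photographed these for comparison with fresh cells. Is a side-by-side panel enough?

A deteriorating culture can still contain a few fresh-looking cells, so chosen photographs cannot demonstrate preservation. In BDM, expect the population to shorten and round up by 40 hours, just as it would without an uncoupler.

Switch to 20 µM (S)-nitro-blebbistatin, which retains both length and the proportion of spindles. Regular blebbistatin at about 6.5 µM retains length, with slightly fewer spindles. Plate on laminin with the drug and 10% serum, then change to serum-free medium with the drug after four hours at 37°C. Wash it out before any functional tests.

Not every lab sees the same thing, so verify this by dividing each isolation among the supplements and a drug-free control. Image random wide fields at 0 and 40 hours. Report spindle percentage (100 × elongated cells / all cells, round ones included), cells per field and midline length, saying which cells you measured. Use about three pilot isolations to choose a sample size that could detect a decline in BDM, and start your plot axes at zero.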